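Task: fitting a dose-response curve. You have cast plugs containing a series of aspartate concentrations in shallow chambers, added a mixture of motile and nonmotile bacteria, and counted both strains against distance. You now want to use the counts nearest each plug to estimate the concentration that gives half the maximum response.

Nonmotile cells can leave an almost empty band beside a precast plug, probably because only swimmers quickly cross the stagnant liquid there. Dividing by their counts inflates responses and can distort the fitted midpoint. Use a swimming receptor mutant at each dose as the baseline, with responsive cells around buffer as the zero-dose control. Match imaging times, measure from the gel edge, scale each profile to its plateau, and fit the responder-to-mutant ratio. Evidence for the band is limited, so look for it with nonmotile cells around a buffer plug.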